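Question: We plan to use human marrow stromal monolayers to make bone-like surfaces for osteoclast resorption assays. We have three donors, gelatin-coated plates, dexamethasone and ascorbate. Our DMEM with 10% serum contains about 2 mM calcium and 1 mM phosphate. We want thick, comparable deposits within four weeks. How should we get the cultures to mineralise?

Best answer: Wanting thick deposits invites you to load up on a raw material. Formation processes often have a best intermediate rate, beyond which the wanted structure gives way to something else. Makers of porous polymer beads see this when raising the oil fraction of their emulsion first enlarges the pores and then shrinks them, possibly through changes in hardening speed.

Your lever is phosphate. A 10 mM supplement can give heavy deposits with an unbonelike composition, so you could mistake resorption of precipitate for resorption of bone mineral. The customary source, β-glycerophosphate, also releases different amounts according to donor, culture age and time since feeding, which can shift osteoblast markers.

Supply phosphate directly. Mix 0.3 M dibasic and monobasic sodium phosphate about four to one, reaching pH 7.4. Filter-sterilise, dilute 1:100 for 3 mM added, and feed twice weekly for 28 days. Not every lab gets the same outcome, so check spare wells from each donor. Wash with Tris-buffered saline, extract in 1 M hydrochloric acid, and run colorimetric calcium and phosphate assays. Look for a molar ratio near 1.63 before seeding osteoclasts.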